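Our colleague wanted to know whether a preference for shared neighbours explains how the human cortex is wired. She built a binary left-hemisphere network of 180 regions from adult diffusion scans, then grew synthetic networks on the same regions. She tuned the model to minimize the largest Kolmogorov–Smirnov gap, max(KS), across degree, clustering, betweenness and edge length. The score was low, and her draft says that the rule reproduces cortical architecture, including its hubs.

The claim about hubs has not yet been tested. When edges are moved to new positions of similar length, max(KS) punishes the movement of short edges most, probably because they close many triangles and so govern clustering. Moving long edges costs less, although it does more to change which regions are hubs. Her score therefore mostly vouches for local wiring.

She should sort the edges into bands below 30 mm, from 30 to 90 mm, and above 90 mm. In each band, she should divide the number of edges shared by model and data by the number of empirical edges, and also give the fraction of generated edges that are false. A well-scoring model can recover half or more of the short edges while missing nearly all the long ones.

Next, she should compute the rank correlation between model and empirical degree across regions. Pairs of her participants, at the same parcellation and density, provide the benchmark for both this correlation and max(KS). Unless she reaches both ranges and recovers long edges, the draft should claim only similar distributions.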